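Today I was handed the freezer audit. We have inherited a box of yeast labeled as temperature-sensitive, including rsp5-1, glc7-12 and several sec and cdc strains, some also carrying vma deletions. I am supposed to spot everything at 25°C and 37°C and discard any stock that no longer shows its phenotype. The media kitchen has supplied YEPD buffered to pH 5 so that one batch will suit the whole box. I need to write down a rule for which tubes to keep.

If I discard whatever grows at 37°C, I will probably throw away good stocks. This medium suppresses glc7-12 and rsp5-1, so I expect both single mutants to grow. Their vma double mutants should grow very poorly at that temperature, which would make the singles look all the more like revertants.

I need unbuffered YEPD as well. I will spot each conditional single mutant beside wild type on both media at both temperatures. If a stock grows at 25°C and fails at 37°C without buffer, I will keep it, whatever it does at pH 5. If it grows on both warm plates, I will check the incubator and then the genotype.

I will compare the doubles with their single mutants on shared pH 5 plates and confirm the vma phenotype at pH 7.5.

I cannot predict the sec and cdc strains, because the evidence covers just two alleles and is qualitative. Having functions unrelated to pH does not exempt them, so the paired plates will decide for each one.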